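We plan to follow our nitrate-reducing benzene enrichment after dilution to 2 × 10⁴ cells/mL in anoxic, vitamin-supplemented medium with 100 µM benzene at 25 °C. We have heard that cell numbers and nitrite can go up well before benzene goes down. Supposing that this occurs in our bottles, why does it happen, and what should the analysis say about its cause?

Expected course. Under these conditions the culture multiplies and forms roughly 0.5 mM nitrite without using benzene. Nitrite then rises more slowly as benzene is consumed. Converting the early nitrite would falsely remove a third to a half of the benzene.

Interpretation. The cause is unsettled. Nicotinic, pantothenic and para-aminobenzoic acids decline first, followed by biotin and vitamin B12, and benzene falls only afterward. Other community members may therefore grow on the vitamins before the likely degraders, mainly Peptococcaceae, increase. However, a different donor could fuel this phase while the vitamins act only as cofactors, so omitting them may not remove the background. The later slowing of nitrite is also unexplained.

Measurements. We will assay nitrite in benzene-fed bottles and in three otherwise identical benzene-free bottles, treating a shared rise as background. We will measure benzene by gas chromatography alongside nitrate and nitrite in each fed bottle, and group bottles by degradation stage.

Reporting. We will keep the medium unchanged, describe the early phase as nitrate reduction with an unidentified donor, and calculate degradation only from measured benzene.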